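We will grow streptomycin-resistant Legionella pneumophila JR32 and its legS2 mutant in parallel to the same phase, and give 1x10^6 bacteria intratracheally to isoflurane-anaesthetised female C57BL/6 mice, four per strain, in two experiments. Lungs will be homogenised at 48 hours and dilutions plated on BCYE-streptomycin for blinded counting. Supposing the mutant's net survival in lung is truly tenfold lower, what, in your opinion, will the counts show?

The counts should show about tenfold fewer colony-forming units per lung for the legS2 mutant than for JR32, a gap of roughly one log between the geometric means.

A single 48-hour count reflects the dose deposited as well as subsequent survival, so it is reasonable to ask whether the strains might start unequal. To erase the difference, however, the mutant mice would need to receive about ten times as many live bacteria. Cultures grown in parallel to the same phase and adjusted to the same dose would typically agree within roughly twofold, or 0.3 log. Matching phase also keeps their viability and infectivity comparable. An error of that size could make the gap look like fivefold or twentyfold in one experiment, but would neither hide nor reverse it, and the second experiment uses fresh preparations.

Intratracheal delivery varies from mouse to mouse, but has no reason to favour either strain, so it mainly adds scatter. With a rough standard deviation of 0.3 to 0.5 log and eight mice per strain in total, the standard error of the difference is about 0.15 to 0.25 log, comfortably below the expected effect.

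C57BL/6 mice restrict flagellated Legionella, but a dose of one million should still leave readily countable numbers at 48 hours, and both strains grow on the streptomycin plates. Analysed as log counts with experiment as a block, the mutant's deficit should be clear.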